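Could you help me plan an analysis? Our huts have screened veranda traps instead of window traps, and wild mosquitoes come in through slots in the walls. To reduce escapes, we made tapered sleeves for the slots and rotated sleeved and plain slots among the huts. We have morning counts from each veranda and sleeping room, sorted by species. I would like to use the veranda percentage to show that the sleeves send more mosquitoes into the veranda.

Start with absolute numbers, because sleeves may also discourage entry. A depleted room can lift the veranda percentage by roughly 20 points without any added captures.

For each species, estimate sleeved-to-plain ratios of nightly veranda, room and summed counts, with intervals, accounting for hut, sleeper and date. Suggest redirection only if veranda numbers grow and the sum does not shrink. If room numbers drop without a veranda gain, report exactly that, with restricted entry as one possibility. Evidence elsewhere is scant and conflicting, so verify the pattern in your huts.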